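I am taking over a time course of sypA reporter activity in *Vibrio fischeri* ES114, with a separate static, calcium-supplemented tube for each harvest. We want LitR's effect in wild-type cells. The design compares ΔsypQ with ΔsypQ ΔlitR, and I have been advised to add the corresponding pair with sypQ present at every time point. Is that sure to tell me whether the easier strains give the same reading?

Yes, provided I grow replicates together and sample films and clumps too. Without that pair, I could credit wild-type cells with a roughly twofold effect that nearly vanishes in measurements with sypQ present.

Comparing mutant-to-control ratios at each harvest exposes disagreement, but cannot identify the accurate one. Whole-culture harvesting is still an untried way to settle that. If the ratios split, I will report both, collect entire tubes, lyse mechanically and normalise to protein. I will adopt the intact value once I have verified recovery, lysis and normalisation.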